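Sorting a fungal library is supposed to pick out the cells that secrete the most enzyme. But sort young germlings, and variants in protein processing or metabolism can be indistinguishable from the parent. Their advantage probably matters only when secretion is in full flow, after days of induction.

Screening extracts on pigment cells can fail too. Grown alone, these cells receive none of the hormone that their neighbours in skin provide, so an extract that boosts the hormone's action appears useless. A trace of hormone uncovers it. The mechanisms differ, but each screen omits the state in which its candidate has something to contribute.

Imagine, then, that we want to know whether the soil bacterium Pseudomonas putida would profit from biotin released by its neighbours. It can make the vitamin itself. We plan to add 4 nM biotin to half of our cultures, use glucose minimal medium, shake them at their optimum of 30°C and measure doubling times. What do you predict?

Biotin is our candidate, and the well-warmed flask is our germling or lone pigment cell. Soil is often much cooler. If making biotin doesn't restrict growth at the optimum, the curves will coincide, and we might wrongly decide that the neighbours have nothing to offer.

There is a precedent, though it hasn't held in every laboratory. Staphylococcus aureus can be indifferent to supplied biotin at its optimum of 37°C, yet grow about half again as fast with it at 30°C. Don't borrow that number, because 30°C is where our organism is already comfortable. For Pseudomonas we have only a suspicion, and must check it. Use biotin-depleted medium and a washed, heavily diluted inoculum, and compare both treatments at about 20, 30 and 35°C. Give the cool cultures time to finish exponential growth, and attach a temperature to whatever you conclude.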